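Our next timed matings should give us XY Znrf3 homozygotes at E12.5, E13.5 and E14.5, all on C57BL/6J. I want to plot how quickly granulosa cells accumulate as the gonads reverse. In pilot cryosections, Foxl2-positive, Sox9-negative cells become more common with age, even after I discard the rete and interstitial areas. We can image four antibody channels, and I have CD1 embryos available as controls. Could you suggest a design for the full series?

Use your four channels for Foxl2, Sox9, Nr5a1 and Pax8, and score weak Pax8 as positive. Your rising curve may partly reflect supporting-like cells, which expand in these mutants and turn on ovarian genes. They appear to extend from the rete into the poles, where your exclusions would leave them counted as granulosa cells.

At each age, confirm Pax8 staining in mesonephric tubules, then place the threshold using negative-control background. Removing only bright cells would fail, since the supporting-like cells with most Foxl2 carry least Pax8. Tally the two poles, centre and mesonephric border individually.

Plot two curves as percentages of gonadal somatic cells. One includes every Foxl2-positive, Sox9-negative cell, and the other includes only those also lacking Pax8. Their separation indicates ambiguity and does not bracket the true value. Use XX and XY littermates as controls, because CD1 testes commit earlier than C57BL/6J testes.

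Even the lower curve is tentative. The panel is unvalidated, no known marker cleanly resolves these types, and uncommitted precursors persist to E14.5. To claim a granulosa accumulation rate, cluster single-cell transcriptomes from individual gonads with controls at each stage.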